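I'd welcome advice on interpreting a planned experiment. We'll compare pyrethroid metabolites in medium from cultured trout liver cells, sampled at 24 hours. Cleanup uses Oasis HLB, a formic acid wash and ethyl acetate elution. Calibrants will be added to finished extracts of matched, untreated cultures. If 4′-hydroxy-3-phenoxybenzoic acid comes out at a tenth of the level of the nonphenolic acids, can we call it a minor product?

Most reviewers would ask about ion suppression, but calibrating in matched extracts should account for that.

What catches my eye is that your samples undergo a purification that your calibrants skip. Purification can take a different toll on each constituent, changing their proportions. In soil analysis, washing salt out of the mineral fraction carries off some of its carbon, so that pool's share looks smaller than it is.

If your cartridge releases the phenolic acid less readily than the other acids, you could dismiss a major product in the same way. The soil can simply be left unwashed, but your trouble may lie in elution, so omitting the wash is no assured cure.

In urine, these HLB conditions give roughly 10% recovery for this metabolite while most compounds recover well. That alone could produce your supposed result. The evidence is narrow, and culture medium may differ, so compare HLB with Bond Elut Plexa, which recovers it fully from urine. Include every analyte, since polar neutrals can favor HLB. On each sorbent, run blanks and three aliquots spiked before extraction against three spiked after. Also analyze a second elution with ammoniated methanol, which should reveal the metabolite if ethyl acetate is leaving it behind. Settle the sorbent before setting spike levels or ranking the products.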